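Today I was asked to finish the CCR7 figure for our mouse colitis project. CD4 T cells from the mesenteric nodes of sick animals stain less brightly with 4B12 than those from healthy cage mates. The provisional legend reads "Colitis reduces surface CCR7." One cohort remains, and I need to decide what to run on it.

I should stain each mouse's cells with and without acid stripping. Inflamed nodes may hold extra CCL19, which can block 4B12 while CCR7 remains on the surface. I'll use ice-cold 0.2 M acetic acid with 0.5 M NaCl alongside a mock wash, neutralize immediately and wash twice before staining. Since this effect isn't seen everywhere, I'll first test 15–60 seconds on cells loaded with CCL19 on ice, seeking recovery without damage. If colitis samples rise to match washed healthy ones, my legend should say "reduced staining consistent with receptor occupancy."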